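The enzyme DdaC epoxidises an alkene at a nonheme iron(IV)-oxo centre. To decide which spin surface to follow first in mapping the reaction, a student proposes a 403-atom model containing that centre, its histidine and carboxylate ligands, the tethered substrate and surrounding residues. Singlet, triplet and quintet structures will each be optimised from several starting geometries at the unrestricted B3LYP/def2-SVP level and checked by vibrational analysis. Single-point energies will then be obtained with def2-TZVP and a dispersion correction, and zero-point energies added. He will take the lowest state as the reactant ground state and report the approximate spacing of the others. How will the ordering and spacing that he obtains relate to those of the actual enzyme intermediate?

His ordering should match the enzyme's, with a quintet ground state, the triplet above it and the singlet highest. The spacing will be approximate: as rough expectations, the triplet will lie several to fifteen kcal/mol up, and the singlet some twenty or more.

Histidine and carboxylate ligands provide a weak field, so promoting an electron into the d(x²−y²) orbital costs less than the exchange stabilisation gained from four parallel spins. This is why enzymatic nonheme iron(IV)-oxo intermediates are characteristically S = 2, whereas many synthetic complexes with stronger nitrogen donors are triplets.

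Spin gaps do depend on the functional, and more exact exchange favours high spin, so shifts of several kcal/mol are plausible. That would threaten the assignment if the states were nearly degenerate, but this ligand set gives independent grounds for a quintet, and B3LYP generally handles it well. Basis-set and dispersion effects should be smaller at this level, while multiple starting geometries guard against a misleading local minimum. He can follow the quintet surface first and report the gaps as estimates.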